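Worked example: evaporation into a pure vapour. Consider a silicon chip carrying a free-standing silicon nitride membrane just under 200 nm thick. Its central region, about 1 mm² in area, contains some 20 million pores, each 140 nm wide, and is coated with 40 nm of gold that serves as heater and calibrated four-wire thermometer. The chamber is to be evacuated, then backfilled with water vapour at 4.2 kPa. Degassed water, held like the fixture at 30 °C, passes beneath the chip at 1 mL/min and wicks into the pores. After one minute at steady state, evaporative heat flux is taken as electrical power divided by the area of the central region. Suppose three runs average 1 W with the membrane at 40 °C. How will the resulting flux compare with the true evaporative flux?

I get an apparent flux of 100 W/cm² from 1 W over 1 mm², so I need to know how much of that watt could escape without evaporating water when the membrane is 10 K above its surroundings.

The flowing water looks like the largest sink. Warming the whole 1 mL/min by 10 K would take 0.7 W, but only a thin layer beneath the membrane warms. Assuming a millimetre-scale channel, water crosses the heater in roughly 0.1 s, during which heat diffuses about 0.1 mm. With a conductivity of 0.6 W/(m·K), that gives a loss of roughly 0.06 W. Losing half the power would require a thermal layer only about 12 µm thick, which would take a far tighter channel than anything described suggests.

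Could heat run sideways into the chip and fixture? Silicon conducts well, but the heat must first travel through 200 nm of nitride and 40 nm of gold. Their combined conductivity times thickness is roughly 10⁻⁵ W/K, so a 4 mm perimeter and a path of even 50 µm would carry under 0.01 W. Radiation is below a milliwatt.

I should also check that evaporation can carry the rest. Saturation pressure at 40 °C is 7.4 kPa, about 3.2 kPa above the chamber pressure, and there is no air to diffuse through. The pores provide about 0.31 mm² of liquid surface, for which an ideal Hertz–Knudsen estimate gives roughly 2.5 W. Evaporating nearly 1 W is therefore plausible, and it uses only about 25 µL/min of the supply.

I expect the calculated 100 W/cm² to be close to the true evaporative flux per unit area of the central region, overestimating it by roughly 5 to 10%, depending on the channel. The heater sits at the evaporating surface on a very thin membrane, so evaporation takes most of the power.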